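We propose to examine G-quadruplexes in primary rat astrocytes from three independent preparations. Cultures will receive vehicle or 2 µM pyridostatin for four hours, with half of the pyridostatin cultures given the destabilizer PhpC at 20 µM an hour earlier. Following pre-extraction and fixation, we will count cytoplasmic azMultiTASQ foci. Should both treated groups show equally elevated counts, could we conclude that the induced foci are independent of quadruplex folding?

Reviewer's comment: The inference takes an unchanged total as evidence that an intervention did nothing. Yet equal totals also arise when an intervention removes signal from one source and supplies it from another, a possibility that stays open until it is tested singly. In this design, the pyridostatin group might owe its foci to the ligand, while the combined group owes most of them to PhpC. Strong suppression would then be reported as independence from folding.

The conclusion would not be safe. With this staining method, PhpC alone can increase cytoplasmic foci some 4.5-fold, and nuclear foci about 1.5-fold. The support is confined to one cancer line and the mechanism is unknown, so I can only suspect the same in astrocytes. Five hours of PhpC alone, compared with vehicle, would settle it.

Please add that group to every preparation, and redefine destabilization as a reduced pyridostatin response above it. Compare the combination-to-PhpC ratio with the pyridostatin-to-vehicle ratio on a log scale, and verify that the absolute gain also shrinks without the count saturating. Test the two responses against each other, since a nonsignificant difference between the combination and PhpC alone would not establish suppression.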